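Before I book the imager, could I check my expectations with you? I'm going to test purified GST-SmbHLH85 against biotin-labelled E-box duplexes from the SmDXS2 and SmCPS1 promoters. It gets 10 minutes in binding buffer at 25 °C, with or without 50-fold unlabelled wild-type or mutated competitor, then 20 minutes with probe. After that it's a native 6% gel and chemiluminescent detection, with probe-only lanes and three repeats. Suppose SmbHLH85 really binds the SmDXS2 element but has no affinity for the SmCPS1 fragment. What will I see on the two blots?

Let's follow the biotin, since that is all the imager sees. We start with labelled duplex, which either stays free or joins the protein. Free probe runs far down the gel, bound probe lags behind, and both are transferred, crosslinked and detected. Complex formed with unlabelled competitor is invisible.

Could the competitor fail to divert the protein? It has a ten-minute head start and a 50-fold excess, so we would need enough active protein to fill those sites and still bind the probe. Heavy protein loading can do that, but at an amount that shifts only part of the probe we normally expect clear weakening, perhaps with a residual band.

Could we lose the complex on the way? It might dissociate in the gel or stick in the well, but bHLH dimers generally hold their E-boxes well enough for a cool native 6% gel. Could the SmCPS1 probe shift for another reason? GST has little affinity for DNA, so that would take substantial contamination or overloading. A GST-only lane is a cheap confirmation, but I would not expect a band there.

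So on the SmDXS2 blot, we should see free probe alone in the probe-only lane and a slower band when protein is added. Wild-type competitor should greatly weaken or remove that band, returning signal to the free position, while mutated competitor should leave it largely intact. On the SmCPS1 blot, we should see only free probe in every lane, whichever competitor is present. Go ahead and book the imager.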